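A microbiologist would naturally assume that if a Listeria strain tests positive for a marker gene, its closest relatives will too. But members of one clone can lack the gene, probably through deletion by mobile elements, and a PCR screen then excludes them. Passing a narrow test with one representative does not guarantee that the rest will register.

Try this exercise.

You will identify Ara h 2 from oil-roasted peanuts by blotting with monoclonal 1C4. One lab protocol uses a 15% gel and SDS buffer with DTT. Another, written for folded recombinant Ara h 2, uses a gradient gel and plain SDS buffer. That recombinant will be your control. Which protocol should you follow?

Solution. The recombinant is the lone representative, and antibody binding is the narrow test. The natural protein, like an unmarked relative, could be denied its identity while the control looks perfect. A lost gene cannot be restored by changing buffer, but recognition here can.

Follow the first protocol. For reasons still unknown, 1C4 can miss non-reduced Ara h 2 from roasted peanuts entirely, although it binds the recombinant under either condition. Preserving the disulfides is therefore no advantage. Use 75 mM DTT in the final sample, heat at 95 °C for 10 minutes, and load 2 µg. Check loading on a Coomassie duplicate, and look for paired bands near 16–18 kDa on the blot.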